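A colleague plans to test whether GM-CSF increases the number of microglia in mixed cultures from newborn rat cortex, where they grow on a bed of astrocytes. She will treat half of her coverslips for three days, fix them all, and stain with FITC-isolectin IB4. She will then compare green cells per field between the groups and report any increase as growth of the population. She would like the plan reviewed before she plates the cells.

The stain for the total needs to change. In these cultures IB4 brightly labels only round microglia, and ramified ones barely stand out from the background. Her count would be too low, and it could rise without a single new cell if GM-CSF made existing cells round up.

She should count with Iba1, which labels both forms. A workable preparation is 4% paraformaldehyde for 25 minutes, permeabilization in 0.1% Triton X-100, and two hours in 2% donkey serum. Anti-Iba1 goes on at 1:800 overnight at 4°C, followed by a Cy3 secondary for one hour. FITC-IB4 can be added to mark the round subset.

Sister cultures should be stained together and imaged with fixed settings, and at least ten random fields per culture is workable. Every Iba1-positive cell counts, whatever its shape. Round, IB4-bright cells get a separate tally on coded images, with constant size and intensity limits.

More bright cells with an unchanged total would point to rounding. She should report population growth only if the Iba1 total rises.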